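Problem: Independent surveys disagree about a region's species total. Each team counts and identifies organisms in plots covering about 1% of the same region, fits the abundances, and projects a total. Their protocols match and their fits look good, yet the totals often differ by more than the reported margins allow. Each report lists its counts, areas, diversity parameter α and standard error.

Look for standard errors near √(0.69α). They suggest Fisher's species-count variance, which ignores the sampled fraction and here makes standard errors roughly three to five times too small.

Recompute each from its s observed species, n individuals, sampled area a and regional area A. Using the logseries total S, set U = S − s, ω = aα/n, x = a/(a + ω) and X = A/(A + ω). Then Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

Compare the surveys again using S ± 1.96√Var(S). These intervals still exclude clumping and model error.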